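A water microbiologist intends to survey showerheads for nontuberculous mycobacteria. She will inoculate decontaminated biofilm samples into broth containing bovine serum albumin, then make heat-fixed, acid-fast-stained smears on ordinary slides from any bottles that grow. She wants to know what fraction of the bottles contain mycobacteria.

**Question 1. In which direction is her estimate liable to err?**

She should expect it to be low. Heat alone secures broth smears poorly despite their albumin, and cultures that contain mycobacteria often read negative after staining.

**Question 2. What should she add, and what does it do?**

Between heating and staining, she should shine UV-C directly on the bare smears. This makes the albumin into a wash-resistant film, and retention in that film is the likeliest reason more bacilli are seen. Sensible first exposures are those that fix medium without cells: 10 minutes in a crosslinker at about 3.5 mW/cm², or a minimum of 4 hours under a germicidal cabinet lamp.

**Question 3. How can she tell whether it works for her lamp and organisms?**

She should smear a known positive broth twice, cover one slide with paper during exposure, and count 100 fields on each, with uninoculated broth as a blank. Two slides that wash clear call for checking dose and albumin. Unless the covered slide is already rich in bacilli, she should use UV-C throughout the survey.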